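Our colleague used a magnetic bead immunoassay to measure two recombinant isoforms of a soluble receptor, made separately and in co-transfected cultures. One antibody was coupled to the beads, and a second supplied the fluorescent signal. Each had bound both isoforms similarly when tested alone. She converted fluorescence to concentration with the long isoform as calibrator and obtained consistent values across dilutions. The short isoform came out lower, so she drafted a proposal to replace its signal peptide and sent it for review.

The proposal should wait until the short isoform has been calibrated against itself. A bead assay is still a sandwich, in which the detector meets protein already held by another antibody. Testing antibodies singly misses that condition, and related proteins can differ in response by something like fourfold. Capture may change a distant epitope, or glycans may restrict access, but neither cause is established here. Her consistent dilutions would look just as good with a constant error.

I recommend the following work.

1. Purify both isoforms from the host and process used for the samples. Quantify them by A280, using each one's extinction coefficient.
2. Run both dilution series in sample matrix on one plate, fit four-parameter logistic curves, and examine parallelism.
3. At each dilution, compute r = apparent concentration against the long isoform / known concentration.
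4. Read each separately produced isoform from its matching curve. Keep a common calibrator only if r is within tolerance of one. Rescue earlier values as reading / r only if r holds steady.
5. Verify recovery of known additions at about five levels across several days.

Should purification prove impractical, stained-gel densitometry offers a comparison without antibodies.

The co-transfected cultures also need isoform-specific measurements. Lacking a specific antibody for the target, she can capture both forms, mask the unwanted one with an unlabelled antibody, wash, and add the common detector. The blocker must remain on the unwanted form, fall off the target quickly, and compete with the detector. This requires an antibody that distinguishes the forms. Because some detectors escape blocking, she should screen the full capture, antigen, blocker and detector sequence by biolayer interferometry. She should then titrate the blocker until the unwanted form alone reads blank and confirm target recovery at several mixing ratios.

A new signal peptide is worth trying only if the deficit survives these checks.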